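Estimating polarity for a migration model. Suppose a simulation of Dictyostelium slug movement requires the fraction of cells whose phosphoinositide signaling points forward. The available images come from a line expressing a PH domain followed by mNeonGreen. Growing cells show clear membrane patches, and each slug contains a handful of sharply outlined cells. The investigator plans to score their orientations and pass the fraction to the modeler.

That handful may not represent the tissue. When its C-terminus is free, mNeonGreen can largely vanish between growth and the slug stage, so rebuild the reporter before estimating anything. Place mNeonGreen ahead of a linker and the PH domain, or use Achilles if the domain must lead. Because findings differ among laboratories and reversal is proven only for Lifeact, compare whole slugs from both orders with an Achilles fusion under identical conditions. Then, using a broadly visible, correctly localized probe, divide the number of forward-pointing cells by all cells scored.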